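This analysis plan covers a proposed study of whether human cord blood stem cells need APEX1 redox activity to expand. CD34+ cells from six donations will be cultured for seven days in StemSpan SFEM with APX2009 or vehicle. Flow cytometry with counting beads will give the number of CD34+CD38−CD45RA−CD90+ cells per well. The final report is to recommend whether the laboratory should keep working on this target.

A hasty report would treat unchanged counts as proof that the target is dispensable, when the medium could be hiding a drug effect. In mouse marrow cultures, APEX1 redox inhibitors roughly halve phenotypic stem cell yield in polyvinyl alcohol (PVA) medium but cause no detectable defect in albumin-containing SFEM, even at higher doses. This has not been established for human cells, so a negative result here will trigger a small side-by-side culture.

1. Reserve cells from every donation before starting. Run the SFEM experiment, using absolute stem cell number as the outcome, because frequency can rise while number falls.

2. If APX2009 clearly lowers yield with minimal toxicity, confirm with E3330 and report the defect. No further medium is needed to detect it.

3. If yield is unchanged, choose an albumin-free medium that supports human stem cells, such as a PVA formulation adapted for them. Verify that vehicle cultures grow, and titrate the inhibitor there to avoid general toxicity.

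4. Divide each donation's reserved cells among four conditions: vehicle and inhibitor in SFEM, and vehicle and inhibitor in albumin-free medium. Match seeding density, dose and solvent, and keep the drug present at every feed.

5. Count on days 3 and 7, with day 7 as the primary endpoint. For each donation and medium, calculate R = inhibitor count / vehicle count.

6. Calculate D = log(R in albumin-free medium) − log(R in SFEM) for each donation. Test the mean against zero with a one-sample t test, and report its confidence interval. A negative D means stronger inhibition without albumin.

If a defect appears in albumin-free medium and E3330 confirms it, the laboratory will keep the target and continue in that medium. If both media exclude a meaningful loss, it will report no detectable requirement under either condition and lower the target's priority.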